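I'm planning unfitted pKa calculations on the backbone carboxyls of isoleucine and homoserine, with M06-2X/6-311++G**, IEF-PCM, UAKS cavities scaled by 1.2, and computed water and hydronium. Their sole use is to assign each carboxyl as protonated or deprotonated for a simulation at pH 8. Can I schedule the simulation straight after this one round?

You are relying on absolute energies of ions in cavities, where density straying past the wall can bias one protonation state against another. That is probably one reason your setup can give amino acid pKa values about two units high, and why compensated D-PCM (`ICOMP=4`, `G03Defaults`) is preferred when the number itself matters.

To change your assignment, however, the error would have to carry a pKa past 8. Backbone carboxyls lie near 2, and even a prediction of 5 would leave them about 99.9% ionized at your pH. The bias may well be there, but your decision is the same. Run the single IEF-PCM round, assign both groups as carboxylates, and start the simulation directly afterwards.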